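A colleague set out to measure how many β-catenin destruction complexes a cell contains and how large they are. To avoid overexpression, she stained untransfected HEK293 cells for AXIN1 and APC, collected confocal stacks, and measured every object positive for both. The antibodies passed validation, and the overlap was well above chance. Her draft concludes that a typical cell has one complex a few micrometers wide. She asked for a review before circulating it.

HEK293 cells constantly make adenoviral E1B-55k, which collects endogenous AXIN1, APC, DVL2 and tankyrase into an aggregate beside the nucleus, typically one per cell and 1–4 µm wide. It needs no transfection, and it passes her controls because the proteins really are there. Her draft may be describing this body. Labs differ in how readily they see it, so she should check her own cultures.

The essential revision is an E1B-55k co-stain. She should threshold that channel against cells lacking the protein, segment it in three dimensions, and fill enclosed holes, since E1B-55k forms a shell around the core. The mask margin should reflect resolution and registration error. AXIN1/APC objects overlapping the mask must be scored separately and excluded before she thresholds dimmer foci.

She should report aggregates, remaining foci and diffuse signal for at least 100 cells per condition. The foci are only candidates, as native complexes may be too small to resolve.

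Finally, she should test for dispersal with two independent E1B-55k siRNAs and a control, verifying depletion by immunoblot at about 72 hours. Masking cannot release trapped protein, so her conclusion also needs an unrelated line with intact WNT signaling.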